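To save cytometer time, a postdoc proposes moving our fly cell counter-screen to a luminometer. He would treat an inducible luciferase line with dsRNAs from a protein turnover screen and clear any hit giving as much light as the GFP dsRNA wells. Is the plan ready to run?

Each relative light value comes from two dsRNA-treated samples, so equal suppression in both reads as no change. Control dsRNA can suppress inducible EGFP in fly cells, and luciferase cannot be presumed immune. He should first compare his control with untreated wells, buffer and an unrelated dsRNA without predicted off-targets, matching plate, preparation, dose and induction over three independent runs. If only GFP dsRNA dims the signal, he should take the previously used, though not comparatively tested, course: change controls and recheck cleared hits for both luminescence and turnover.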